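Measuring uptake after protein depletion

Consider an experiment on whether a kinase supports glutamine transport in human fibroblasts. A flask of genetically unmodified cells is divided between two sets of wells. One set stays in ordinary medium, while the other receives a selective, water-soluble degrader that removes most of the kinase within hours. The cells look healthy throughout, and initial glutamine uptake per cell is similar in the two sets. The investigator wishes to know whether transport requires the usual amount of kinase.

Most people would divide treated uptake by untreated uptake, and here that is correct. Such a ratio becomes misleading when the control is an engineered line whose tag or regulatory switch has already reduced activity. The shared defect then cancels, and only comparison with the parent reveals it. These controls are unmodified cells in ordinary medium, so they themselves supply the normal rate. Calculate the ratio for each independent experiment and report a confidence interval. A narrow interval around one indicates that uptake under these conditions does not require the full amount of kinase.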